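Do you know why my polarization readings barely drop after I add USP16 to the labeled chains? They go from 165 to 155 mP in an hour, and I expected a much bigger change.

My best bet is a small assay window. The dye remains attached to ubiquitin after cleavage, so polarization can stay fairly high even when digestion is complete.

To check, digest the same chains with about 1 µM USP2 catalytic domain for an hour at 37 °C. Read this beside untreated chains and your USP16 reaction, then run all three on a gel, unboiled, and scan for fluorescence.

- If both enzymes give monoubiquitin near 155 mP, the window is the problem. A flexible label or energy transfer between dyes can compress it. Use singly labeled chains or quantify by gel.
- If only USP2 gives extensive cleavage and a large drop, USP16 is working slowly. Its best-known substrate is ubiquitinated histone H2A, and your chains may suit it poorly. Try 10 nM to 1 µM enzyme at 37 °C with fresh reducing agent. Test it on ubiquitin-AMC too, and replace the preparation if that fails.
- If both digest the chains but only USP2 lowers the reading much, USP16 is probably binding the labeled product. Use less enzyme for longer.

Also check that total fluorescence is at least ten times the buffer blank, since background can mask changes. If you only need to measure USP16 activity, Ub-Lys-TAMRA-Gly gives a much larger window because cleavage releases a small fluorescent fragment.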